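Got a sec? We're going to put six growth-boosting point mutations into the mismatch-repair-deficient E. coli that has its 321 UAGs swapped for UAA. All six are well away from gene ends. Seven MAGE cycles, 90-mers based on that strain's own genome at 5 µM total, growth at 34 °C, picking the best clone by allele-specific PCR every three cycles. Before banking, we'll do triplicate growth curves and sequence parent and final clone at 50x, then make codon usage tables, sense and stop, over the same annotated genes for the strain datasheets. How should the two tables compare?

The scale to keep in mind is about 1.3 million codons across roughly 4,300 genes. Your six edits change at most six of those codons, and none is near a stop. The oligos match the recoded genome, so they carry no old UAG sequence to write back in.

Unplanned mutations will probably outnumber the planned ones. Without mismatch repair, a rough rate is 0.1 to 0.2 mutations per genome per generation. Seven cycles with recovery, colony picking and outgrowth might total 100 to 200 generations, giving roughly 10 to 40 extra mutations, perhaps somewhat more with recombineering. Picking clones fixes these passengers, and 50x sequencing will reveal them. Still, most sense codons occur thousands to tens of thousands of times, so a few dozen changes spread across the table barely move any frequency.

Could some restore UAG? UAA to UAG is a transition, the kind of change this strain favours. At roughly 5 × 10^-8 per site per generation, though, 321 sites over 150 generations give only about 0.002 expected reversions in your final lineage. Including all of the roughly 3,000 UAA stops raises that to about 0.02. The rate would have to be tens of times higher to expect even one new terminal UAG, and nothing in your screen is designed to enrich for it. A stray internal UAG from CAG or UGG is somewhat likelier, but still well below one expected event.

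The two tables should be practically identical. Some raw sense-codon counts will differ by a handful, reflecting the intended coding edits and passengers, while frequencies should agree to ordinary datasheet precision, apart from an occasional last digit. Stop usage should be unchanged, with UAG still at zero across the recoded gene set and the same UAA and UGA totals. The variant list is what will distinguish the strains.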